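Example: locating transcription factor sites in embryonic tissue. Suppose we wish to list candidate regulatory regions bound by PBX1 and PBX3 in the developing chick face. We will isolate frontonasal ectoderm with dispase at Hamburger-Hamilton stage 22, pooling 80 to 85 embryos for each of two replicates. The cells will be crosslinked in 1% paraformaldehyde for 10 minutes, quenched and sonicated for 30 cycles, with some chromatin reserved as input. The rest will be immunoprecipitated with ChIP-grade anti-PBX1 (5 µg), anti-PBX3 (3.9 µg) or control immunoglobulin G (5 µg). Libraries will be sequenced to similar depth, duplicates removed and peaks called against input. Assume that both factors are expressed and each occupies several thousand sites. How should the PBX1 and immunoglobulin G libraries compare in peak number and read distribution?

Starting with the tissue, dispase cuts extracellular matrix proteins and cannot reach nuclear PBX in intact cells. Time spent separating ectoderm from mesenchyme could alter signalling, but a brief isolation followed by washing is unlikely to erase thousands of binding sites. Ten minutes in 1% formaldehyde can modify epitopes as well as crosslink them, but this is mild fixation, suitable for a factor that contacts DNA directly. Quenching limits further reaction, and sonication with cooling should leave the epitopes usable.

Sonication also releases open chromatin preferentially, while beads and immunoglobulin retain some DNA nonspecifically. Could that make the pull-downs indiscriminate? Background would have to rival specific enrichment at thousands of sites, which is unlikely with ChIP-grade antibodies. Input accounts for much of the shearing bias, and your immunoglobulin G, matched to anti-PBX1 at 5 µg, reveals sticky regions. Failure to recognise chick protein is possible, but PBX proteins are highly conserved, so I would check the immunogen sequence without expecting trouble.

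Finally, tubes and purification steps lose DNA, which matters with small tissue pieces. Pooling 80 to 85 embryos should give very roughly several hundred thousand cells or more, a modest but workable amount. The control will recover the least DNA, so amplification may leave it with more duplicates and fewer unique reads at the same sequencing depth. That makes its coverage patchy, but duplicate removal prevents most such stacks from becoming peaks.

You should therefore see far more peaks with PBX1, probably thousands, against perhaps tens to a few hundred with immunoglobulin G. Most reads in both libraries will be background, but PBX1 should add sharp, reproducible pileups at promoters and distal elements, enriched for PBX and PBX–MEIS/PREP motifs. Control reads should be sparse and dispersed, with occasional pileups at repeats or very open regions. Exclude those regions and take the peaks shared by both replicates as your candidates.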